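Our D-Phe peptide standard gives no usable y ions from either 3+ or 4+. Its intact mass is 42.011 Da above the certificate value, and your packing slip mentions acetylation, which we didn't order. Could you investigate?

Most likely you received an acetylated peptide. The shift matches one acetyl group (42.0106 Da), and the slip agrees. Please set the vial aside and send us the lot number, slip and raw spectra so we can check the order and synthesis records.

Meanwhile, these are the likely explanations for the missing y ions:

1. The N-terminus is acetylated, perhaps through an order entry error. This leaves y masses unchanged but can alter fragmentation by removing a protonation site. Look for b ions shifted by 42.011 Da.
2. A lysine near the C-terminus, if present, is acetylated. Every y ion containing it would shift and escape your search. An ion at m/z 126.091 supports this.
3. The fragmentation conditions are unsuitable, independently of the acetylation. Try normalised HCD energies of 20 to 35, and 2+ if available.

First, check that you isolated the modified precursors, which are 14.004 higher in m/z at 3+ and 10.503 at 4+. Then search your existing spectra with variable N-terminal and lysine acetylation, allowing multiply charged fragments. If that is inconclusive, ETD should locate the group.

Acetylation at either site cannot practically be removed and changes retention, so if you ordered the unmodified peptide, the remedy is a replacement with a matching certificate and MS/MS confirmation.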